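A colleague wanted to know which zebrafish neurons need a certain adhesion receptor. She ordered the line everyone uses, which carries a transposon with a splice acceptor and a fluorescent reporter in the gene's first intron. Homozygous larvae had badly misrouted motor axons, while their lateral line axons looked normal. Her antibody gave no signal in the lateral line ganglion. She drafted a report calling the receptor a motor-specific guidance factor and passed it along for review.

The claim of specificity is premature. This insertion leaves the coding exons intact, so splicing around it could supply enough receptor for sensory axons even while motor axons fail badly. Make a heritable deletion of the coding region, confirm protein loss by western blot, and score both axon types in both lines at matched age and background. Also check the ganglion across development with an endogenous tag or single-cell sequencing, since antibodies can miss scarce protein. Meanwhile, write that no lateral line defect was detected with this allele.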